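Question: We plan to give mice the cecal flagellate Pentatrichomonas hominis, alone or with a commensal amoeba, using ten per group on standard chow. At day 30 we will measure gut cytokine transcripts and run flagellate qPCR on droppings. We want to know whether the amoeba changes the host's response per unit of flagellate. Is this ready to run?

Best answer: Your denominator counts organisms leaving the animal, while the response concerns those living in it. Output can stay level as a resident population shrinks, probably because cells lodged in mucus are poorly represented in what passes out. If that happens here, droppings will overstate the flagellate load in co-infected mice, and you could credit the amoeba with calming the host.

For your species this is only a suspicion. With the related Tritrichomonas, however, Entamoeba muris can lower cecal burden without lowering fecal copies, and it is the cecal value that tracks ileal tuft cell transcripts. So add one collection before you start. Take about 150 mg of cecal contents from every mouse, quantify ribosomal DNA copies, and plot the cytokines against cecal and fecal values separately. Consider suppression only if the groups still differ at comparable cecal loads.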